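A parasitologist would naturally assume that heartworm larvae wriggling in culture respond to drugs much as larvae from an animal do. Yet the cultured ones, probably weakened by stunted development, can be paralysed at far lower doses. An entire dilution series can therefore miss its mark, because sensitivity measured in substitute conditions need not carry over.

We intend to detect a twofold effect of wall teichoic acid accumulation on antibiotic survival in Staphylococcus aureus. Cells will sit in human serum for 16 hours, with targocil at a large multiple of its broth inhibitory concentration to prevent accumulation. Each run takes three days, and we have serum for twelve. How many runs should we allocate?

Any power calculation here assumes that a treatment calibrated in the laboratory's medium works fully in the host's. Organisms are often harder to affect there. Our broth figure is like the dose for cultured larvae, and if it delivers an incomplete block, replication will merely give a precise underestimate of any effect.

Which drugs fall short cannot be deduced from the analogy. In serum, targocil leaves D-alanylated teichoic acid elevated even at 128 µg/ml, for unknown reasons, whereas inhibitors of the pathway's first step prevent the rise. Settle the block before fixing the sample size.

1. Reserve three runs to compare targocil, tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml against broth and serum-only controls.
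2. Check viability, and assay polymer and D-alanine from equal cell numbers.
3. For each readout, calculate (inhibitor − broth)/(serum − broth), and retain treatments near zero.
4. Estimate the variance in survival under those treatments, and calculate the number of runs from that.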